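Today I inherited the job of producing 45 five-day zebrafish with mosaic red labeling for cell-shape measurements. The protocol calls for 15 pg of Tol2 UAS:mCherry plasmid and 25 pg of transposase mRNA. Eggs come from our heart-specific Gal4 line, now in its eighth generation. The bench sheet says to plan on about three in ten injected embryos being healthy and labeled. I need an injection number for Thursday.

Gal4 would worry me if I were expressing it strongly and persistently throughout the embryo, as with a ubiquitin-driven Gal4-VPR plasmid plus transposase. Then nearly everything could die, and I would have to change the driver or its expression. Here Gal4 comes from an established line and is confined to the heart, while the injected plasmid carries only the reporter. The ordinary calculation applies. Dividing 45 by 0.3 gives 150 embryos, so I will inject about 190 for a margin, keep the driver, and select healthy, labeled larvae on day five.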